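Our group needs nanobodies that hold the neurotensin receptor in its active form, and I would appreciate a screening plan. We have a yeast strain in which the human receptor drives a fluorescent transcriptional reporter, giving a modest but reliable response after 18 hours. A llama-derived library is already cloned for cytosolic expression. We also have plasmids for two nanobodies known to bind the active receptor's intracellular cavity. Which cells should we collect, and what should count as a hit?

Let your two known binders decide which cells to collect. Their binding site suggests inhibition, but human receptors often reach the yeast surface inefficiently, and a coexpressed stabilizer may act as a chaperone. Below reporter saturation:

Output fold change ≈ surface receptor fold change × fraction of signaling retained per receptor.

Either factor can win. Some pairs inhibit, while others increase agonist output twofold to more than tenfold with no basal increase. An automatic dim gate could therefore lose your best clones.

1. Express each known binder and an irrelevant nanobody exactly as the library is expressed, and titrate agonist over your usual 18 hours.
2. Calculate (binder signal − background) / (control signal − background), separately at zero and maximal agonist.
3. Set the gate from those ratios. For inhibition, collect dim cells with agonist present. For enhancement, collect the bright tail, placing the cutoff where benchmark cells are most enriched over controls and loosening it to retain twofold enhancers. If neither benchmark proves usable, keep both tails separately.
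4. Counter-sort enhancers without agonist, keeping cells at control baseline to remove constitutive activators.
5. Retransform individual clones. Accept an enhancer when maximal output is reproducibly higher and basal output is unchanged. Start with a twofold threshold and adjust it for control variability.
6. Measure surface receptor with and without nanobody. You can attach a small luciferase fragment to the receptor's extracellular end and anchor its partner in the periplasm. Chaperoning predicts surface gains that track signaling gains, with no effect from the irrelevant nanobody.
7. Establish specificity with an unrelated receptor and conformational preference with an agonist-affinity shift. Brightness proves neither.

The evidence for enhancement is narrow, the chaperone explanation rests on correlation, and this sorting scheme is inferred from individual clones. Enhancement may be weaker or absent if your receptor traffics well, so repeat the calibration whenever you change constructs.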